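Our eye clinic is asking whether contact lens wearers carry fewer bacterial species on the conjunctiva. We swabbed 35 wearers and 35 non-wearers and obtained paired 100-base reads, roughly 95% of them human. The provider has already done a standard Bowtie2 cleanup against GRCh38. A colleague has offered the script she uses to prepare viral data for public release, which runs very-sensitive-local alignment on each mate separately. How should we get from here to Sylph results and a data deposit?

Use her script, but analyse a default-filtered copy alongside it. The choice of filter could change richness more than lens wear does. With nasal reads, a pass like hers can remove about two-thirds of Sylph's species calls from previously cleaned data. That magnitude is not established for eyes, so your own swabs must supply the answer. Success with viruses tells you little here, and overall composition can stay nearly constant as rare bacteria drop out.

First, secure the provider's files under controlled access.

Second, align them to T2T-CHM13 in two separate runs, one with end-to-end defaults and one with her `--very-sensitive-local`, unpaired settings. In both, drop the whole pair if either mate aligns. The newer reference will not itself prevent the richness loss.

Third, profile the outputs identically and calculate each swab's fractional loss, 1 − (sensitive count / default count). This is your most important check. Tabulate Shannon diversity and evenness beside it.

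Fourth, model each species with a fixed filter effect and a random swab effect to see which are repeatedly depleted.

Fifth, inspect the average nucleotide identity estimates of the survivors. Lower values after her script suggest lost bacterial reads, while higher values suggest less human interference. Treat this as a clue only, and cover several species because there is slight evidence that low-GC genomes are hit harder.

Sixth, investigate clinically interesting disappearances by aligning discarded reads to both the bacterium and the human reference. Whole-read matches scattered along the bacterial genome point to a real resident. Better human matches point to a spurious identification.

Seventh, compare wearers with non-wearers separately under each filter, and report whether the conclusion holds in both. Neither richness value is proven correct. Any outside controls need identical processing.

Finally, release the sensitive T2T-CHM13 files, because the provider's cleanup may leave participants' sex detectable. Rerunning her script against the same reference and finding no human reads would not demonstrate anonymity.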